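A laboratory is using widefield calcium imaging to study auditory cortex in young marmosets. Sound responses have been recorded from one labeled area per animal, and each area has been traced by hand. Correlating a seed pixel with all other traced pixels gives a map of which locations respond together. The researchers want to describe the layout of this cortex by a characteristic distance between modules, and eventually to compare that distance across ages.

Fit a uniform map within each animal's tracing, and interpret the real wavelength only if it departs from that result. The reason follows from how the map is built.

Let M(x) equal one inside the tracing and zero outside. Approximate the map as

C(x) = M(x)[b + a·p(x) + e(x)],

where b is shared correlation, p is a periodic pattern with amplitude a, and e is noise. A wavelet transform W is linear, so

W[C] = b·W[M] + a·W[Mp] + W[Me].

The estimate is the wavelength maximizing |W[C]|. A wavelet barely responds to an endless constant field, but M has edges, so W[M] is not zero. Longer wavelets reach those edges from more locations. When a = 0 and noise is small, the fit therefore maximizes |b·W[M]|. Since b only scales this quantity, the tracing and the analysis settings determine the answer. Similar tracings will agree without any modules.

Fitting a uniform map isolates exactly this term, which gives the procedure.

1. Seek evidence of p in repeating patches and a rebound in correlation with distance. Filter broadly, because narrowly filtered noise looks periodic.
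2. Fit Morlet wavelets over a seed grid, with k = 7, 24 orientations and 0.005 mm steps bracketing the anticipated distance. Average the best local wavelengths per marmoset.
3. Repeat with C = bM. Mean subtraction removes this term, so such pipelines need a smooth, nonperiodic decay with matched noise.
4. Test the paired differences across animals at each age, reporting both estimates and the difference's confidence interval.
5. Impose the tracings on clearly modular maps to verify that their spacing survives.
6. Compare ages only where patches repeat and estimates leave the null. Elsewhere, call spacing unestablished.

The equation also shows why a match cannot prove a = 0. A large b can swamp the pattern, or both terms can peak together. High two-photon correlations both under 100 µm and at 300–400 µm would support widespread coactivation. Any conclusion covers sound responses only.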